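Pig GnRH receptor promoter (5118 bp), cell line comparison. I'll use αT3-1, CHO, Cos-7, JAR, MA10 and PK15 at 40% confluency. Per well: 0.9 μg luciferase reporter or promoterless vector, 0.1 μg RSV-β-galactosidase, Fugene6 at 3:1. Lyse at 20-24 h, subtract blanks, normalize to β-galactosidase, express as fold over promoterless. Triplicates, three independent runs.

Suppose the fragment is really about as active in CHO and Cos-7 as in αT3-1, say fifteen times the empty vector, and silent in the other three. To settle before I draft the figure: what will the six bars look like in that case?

Following the plasmid from tube to bar, the first loss is at delivery, since much of it never reaches a nucleus and the lines will differ in uptake. Could poor delivery fake silence? Both plasmids travel in the same complexes, and each line is compared with its own empty vector, so uptake largely cancels. It would have to be so low that even a fifteenfold signal vanished into the blank, which is unlikely with Fugene6 and luciferase in these lines. β-galactosidase clearly above untransfected lysate will confirm delivery.

Further along, differences in RSV strength, translation, enzyme turnover and recovery at lysis also affect both wells within a line, and so divide out. Plasmid size does not quite cancel. The insert roughly doubles a typical vector, so equal mass supplies about half as many copies. That applies to all six lines and is already included if your fifteenfold means per microgram, although it could put a silent construct somewhat below one.

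Expect three similar bars at about 15 for αT3-1, CHO and Cos-7, and three at about 1 or slightly lower for JAR, MA10 and PK15. Draw a reference line at 1, and describe the fragment as active in some lines but not gonadotrope-specific.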